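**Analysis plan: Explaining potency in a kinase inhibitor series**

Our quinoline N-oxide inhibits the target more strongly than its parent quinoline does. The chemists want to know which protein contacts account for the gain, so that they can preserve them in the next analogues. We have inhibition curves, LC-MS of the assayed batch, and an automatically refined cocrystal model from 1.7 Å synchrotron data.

Contact analysis will wait until the oxygen is located. Even with pure material, it can shift onto carbon, probably forming the 2-quinolone. Irradiation is the suspected cause, on slender evidence. We will delete the ligand and surrounding waters, compute a simulated-annealing omit map, rule out a reversed pose, and see where the oxygen attaches. Competing isomers will receive their own restraints and identical refinement, judged by local difference density. We will deposit the supported species and name both added and modeled compounds. If the oxygen has moved, its contacts will not be used to explain potency. Ambiguity will leave the N-oxide as a stated assumption.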